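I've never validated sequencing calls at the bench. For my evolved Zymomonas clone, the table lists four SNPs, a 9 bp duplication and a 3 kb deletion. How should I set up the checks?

Use PCR and Sanger sequencing, always running the ancestor alongside the clone.

1. For each SNP, amplify 400 to 700 bp centred on the site and sequence both strands.
2. For the duplication, check the original output for a mobile element name, since insertion sequences often duplicate 9 bp of their target. Short reads cannot span an element, so the output may show only the duplication. Even if none is named, allow extension time for 3 kb and run a gel before sequencing. A simple duplication looks almost ancestral, while an element adds roughly 1 kb or more.
3. For the deletion, place primers about 300 bp outside each end and sequence the roughly 600 bp product (3.6 kb in the ancestor). An internal pair should amplify only from the ancestor.

Keep primers at least 100 bp from each change, because Sanger reads start poorly.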